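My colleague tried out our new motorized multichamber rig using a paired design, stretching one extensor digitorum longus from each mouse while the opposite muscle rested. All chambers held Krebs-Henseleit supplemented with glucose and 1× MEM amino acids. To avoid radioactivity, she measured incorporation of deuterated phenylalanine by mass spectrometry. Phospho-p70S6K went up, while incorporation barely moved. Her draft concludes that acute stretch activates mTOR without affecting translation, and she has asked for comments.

That conclusion could mistake a limitation of the bath for a property of muscle. This buffer can sustain stretch signaling while concealing the synthesis increase, and neither pairing nor a different detector supplies what the tissue lacks. She should fill the chambers with DMEM containing 25 mM glucose and repeat a few pairs, measuring labeling and phosphorylation under those same conditions. Support for DMEM comes from a single laboratory, so she should accept the setup only when stretch raises incorporation on her rig. A stronger band is insufficient.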